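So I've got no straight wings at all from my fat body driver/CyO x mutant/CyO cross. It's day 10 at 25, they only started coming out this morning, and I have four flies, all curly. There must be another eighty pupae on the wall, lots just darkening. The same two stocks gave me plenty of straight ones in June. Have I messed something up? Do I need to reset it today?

No, nothing suggests you've messed up, and you don't need to reset it. CyO/CyO animals die early, so you expect two curly adults for every straight one. Four curly flies in a row will happen about one time in five by chance alone. Day 10 is just the start of eclosion at 25°C, and the straight class may also run a day or two behind if the mutation slows development.

Keep the vial at 25°C and clear and score it daily for the next four or five days. Eighty pupae should give you roughly 25 to 30 straight flies. Let the wings expand for an hour or two before scoring, and collect morning and evening if you need virgins. The only reason to set up more today is if you need more flies than that.

If you reach 20 to 30 adults with no straight wings, it's no longer plausibly chance. In that case, let the vial finish to catch any late ones, and look for dead pupae. Since the cross worked in June, I'd then check the stock labels, markers and incubator temperature, and repeat it with fresh virgins. Most likely, though, you'll have straight wings by tomorrow.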